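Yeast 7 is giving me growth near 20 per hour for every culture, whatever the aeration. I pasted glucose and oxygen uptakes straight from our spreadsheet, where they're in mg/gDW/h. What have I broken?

You've probably broken nothing. Yeast 7 expects mmol/gDW/h, so your glucose uptake is 180 times too large and your oxygen uptake 32 times.

- Divide glucose by 180.16 and oxygen by 32.00. For example, 200 mg/gDW/h of glucose becomes 1.11 mmol/gDW/h.
- Reload a clean model and enter the uptakes as negative lower bounds on r_1714 (glucose) and r_1992 (oxygen).
- Convert any other rates too, dividing ethanol by 46.07 and CO2 by 44.01.

Growth should fall to about 0.4 per hour or less. The identical results may come from oversized fluxes hitting internal limits. If aeration still makes no difference, print the bounds just before solving to check that each culture's values are being applied.

Also set the bounds of r_1117 to (0, 0) for all cultures. This unsupported mitochondrial aspartate transport allows a loop that inflates growth at high glucose-to-oxygen ratios.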